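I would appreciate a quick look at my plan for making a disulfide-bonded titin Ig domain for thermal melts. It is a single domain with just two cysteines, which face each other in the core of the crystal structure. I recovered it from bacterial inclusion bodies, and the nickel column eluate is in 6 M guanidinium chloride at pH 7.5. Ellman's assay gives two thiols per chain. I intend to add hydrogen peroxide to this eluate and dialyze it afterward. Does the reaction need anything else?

Peroxide alone is a sound choice here. Core cysteines resist it when the domain is folded around them, and that situation calls for a copper catalyst. Your protein will meet the oxidant in 6 M guanidinium chloride, where the chain is unfolded and both thiols are accessible. With only two cysteines, there is also just one possible pairing within a chain.

Make sure no reductant has carried over, and dilute the protein to the low micromolar range in the same denaturing buffer to discourage links between chains. Add peroxide to a small portion first, and follow thiol loss in desalted samples to find the mildest dose and shortest time that finish the job. Treat the rest that way, remove the peroxide, and dialyze into native buffer to refold.

Collect the monomer by size exclusion. Look for a 2 Da mass loss, and watch for gains in multiples of 16 Da, which would indicate overoxidation. Once circular dichroism confirms that the domain has refolded, go ahead with your melts.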